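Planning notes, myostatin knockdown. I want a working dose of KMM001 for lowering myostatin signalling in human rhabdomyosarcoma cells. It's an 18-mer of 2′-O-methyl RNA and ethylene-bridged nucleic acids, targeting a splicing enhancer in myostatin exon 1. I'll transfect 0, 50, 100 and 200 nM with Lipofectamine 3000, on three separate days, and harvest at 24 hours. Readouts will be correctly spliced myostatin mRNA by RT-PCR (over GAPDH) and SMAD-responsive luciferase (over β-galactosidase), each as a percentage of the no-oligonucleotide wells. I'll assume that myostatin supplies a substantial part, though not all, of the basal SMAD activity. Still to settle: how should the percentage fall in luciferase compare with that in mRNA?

This chemistry blocks sterically and doesn't recruit RNase H. Covering the enhancer disrupts splicing, so correctly spliced mRNA falls first. Signalling follows as less myostatin is secreted and existing ligand and luciferase turn over. The reporter also responds to other SMAD2/3 activators, such as activins, TGF-β and GDF11.

Could the oligonucleotide hit GDF11 too and enlarge the luciferase fall? It would need a near-complete match at a site that also controls GDF11 splicing. The close homology lies in the mature domain, encoded by exon 3, while exon 1 encodes the much more divergent signal peptide and start of the prodomain. That makes it too unlikely to alter my expectation.

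Luciferase should therefore fall by a smaller percentage than mRNA. As a rough illustration, if myostatin supplies half the basal activity, an 80% mRNA loss would lower luciferase by about 40%, and probably less at 24 hours because of protein carryover. Both falls should deepen with dose and then level off. I'll take the lowest dose giving a reproducible, near-maximal fall in both.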